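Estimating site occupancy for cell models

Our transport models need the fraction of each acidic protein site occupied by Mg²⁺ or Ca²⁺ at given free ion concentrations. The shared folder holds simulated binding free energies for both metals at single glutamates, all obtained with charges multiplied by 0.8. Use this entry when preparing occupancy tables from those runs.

1. Hold back the stored energies. Using 0.8 for both metals can underbind calcium, skewing occupancy ratios about threefold toward magnesium.
2. Simulate acetate binding in neutral systems, scaling ion and partner by 0.80 for magnesium and 0.85 for calcium. Adjust each to match experimental standard affinities, because these factors are provisional.
3. Recompute the glutamate energies with the fitted factors, since occupancy inherits their errors.
4. Calculate K = exp(−ΔG°/RT). Because the metals compete, each occupancy is K[ion]/(1 + KMg[Mg²⁺] + KCa[Ca²⁺]), using free molar concentrations.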